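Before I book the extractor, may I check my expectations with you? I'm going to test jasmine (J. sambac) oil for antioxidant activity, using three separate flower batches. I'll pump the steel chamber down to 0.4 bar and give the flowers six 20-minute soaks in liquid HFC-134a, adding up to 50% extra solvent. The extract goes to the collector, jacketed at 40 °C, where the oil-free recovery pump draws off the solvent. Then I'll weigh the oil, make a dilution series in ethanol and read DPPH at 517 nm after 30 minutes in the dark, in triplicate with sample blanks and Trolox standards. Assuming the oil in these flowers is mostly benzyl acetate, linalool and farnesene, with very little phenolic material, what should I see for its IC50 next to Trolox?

I'll begin with what DPPH responds to, which is mainly compounds that readily give up a hydrogen atom or an electron, such as phenols. Benzyl acetate has no suitable group, linalool is a tertiary alcohol, and farnesene's allylic hydrogens react only sluggishly with this radical. The main constituents should therefore cause very little bleaching in 30 minutes.

Could the extraction add activity? At the high oil concentrations needed, a trace of a strong antioxidant would count, with roughly 1% of something as potent as Trolox giving an IC50 only a hundred times higher. But HFC-134a is unreactive here and boils at about −26 °C, the chamber is steel, and the oil-free pump removes the obvious source of lubricant antioxidants. I see no likely route to contamination on that scale. The flowers' own trace phenolics may well account for most of the signal and some batch variation, but they won't bring it near Trolox.

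I also wonder about the weighed material. Some volatiles may leave during solvent recovery at 40 °C, and a little wax, water or dissolved solvent may remain. That could shift the IC50 by tens of percent, which is small beside the expected gap. Wax could cloud the strongest ethanol dilutions, but your sample blanks should handle mild haze and colour.

So I expect weak scavenging, with an IC50 far above that of Trolox. As rough estimates, Trolox should fall around 3–10 μg/mL in the final mixture, depending on DPPH concentration, and the oil at several to tens of mg/mL, about a thousand times higher. I would book the extractor and run the series up to roughly 20–50 mg/mL if yield and solubility allow. If inhibition never reaches 50%, report the IC50 as greater than the highest concentration tested, which would be a reasonable result for this composition.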